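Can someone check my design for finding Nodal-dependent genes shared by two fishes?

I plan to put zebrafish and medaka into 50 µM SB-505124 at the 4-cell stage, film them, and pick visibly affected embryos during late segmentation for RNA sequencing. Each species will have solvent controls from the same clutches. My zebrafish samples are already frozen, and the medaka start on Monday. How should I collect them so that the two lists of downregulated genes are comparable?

Match the species by phenotype, because identical treatment may leave you sequencing debris. Medaka are reported to break apart if this drug arrives before the blastula stage. Hold yours in plain medium at 28 °C until you see blastulae, usually 6–8 hours after fertilization, then keep them in just 7.5 µM. Don't delay until gastrulation, when Nodal will have acted. Collect intact embryos with missing somites and severe nervous system defects, often including cyclopia, alongside sibling controls. This recipe comes from a single strain, so try one clutch before paying for libraries.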